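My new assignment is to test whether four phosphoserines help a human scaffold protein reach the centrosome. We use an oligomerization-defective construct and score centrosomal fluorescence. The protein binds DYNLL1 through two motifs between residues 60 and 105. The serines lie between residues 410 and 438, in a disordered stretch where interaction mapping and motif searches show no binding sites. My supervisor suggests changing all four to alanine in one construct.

The serines sit about three hundred residues from the nearest DYNLL1 motif. Alanines can mislead when they fall within the strand a partner holds, which for DYNLL1 includes about five residues before the anchor, and such defects can accumulate across motifs. None of my sites is near either footprint, so there is nothing to set aside for separate testing. I will make the four-alanine mutant as suggested, confirm its expression and compare centrosomal fluorescence with the parent. Normal recruitment would mean these sites are dispensable for that readout.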